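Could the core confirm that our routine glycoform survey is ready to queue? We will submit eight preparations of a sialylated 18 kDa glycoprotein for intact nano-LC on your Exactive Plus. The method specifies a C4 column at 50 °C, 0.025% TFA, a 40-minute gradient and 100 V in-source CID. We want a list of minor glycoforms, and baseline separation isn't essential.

The method leans on a low additive concentration and a high source voltage to give bare ions. Neither guarantees them, since a sticky additive can still bind when diluted, and a large setting needn't deposit much energy. Here, retained TFA would split each glycoform into several peaks, hiding weak forms and mimicking others.

We'd change two things first. On this instrument, 0.05% TFA can leave roughly 30% adducts even at 100 V, and halving the TFA tends to improve signal without clearing them. All Ion Fragmentation at just 10 eV can cut them to about 3%, probably through better energy transfer in the collision cell, so please specify it. As you can spare some resolution, also replace TFA completely with 0.05% difluoroacetic acid. Before releasing the queue, we'll run one preparation with fragmentation on and off, looking for fewer adducts and no extra sialic acid loss at 291.095 Da.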